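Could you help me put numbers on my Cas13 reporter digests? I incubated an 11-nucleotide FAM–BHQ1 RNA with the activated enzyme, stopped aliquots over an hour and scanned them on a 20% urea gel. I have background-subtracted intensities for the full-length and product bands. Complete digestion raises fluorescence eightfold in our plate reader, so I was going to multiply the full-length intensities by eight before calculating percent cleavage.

Intact FAM–BHQ1 RNA can be more than half as bright as equimolar product on a denaturing gel, because BHQ1 can lose most of its quenching during the run. Chemical modification is the likely, though unproven, cause. Multiplying by eight, or by a FRET prediction, could therefore greatly underestimate cleavage.

Run equal molar amounts of untreated and completely digested reporter under your gel conditions, and scan before staining. Divide the digested signal by the untreated signal to obtain f. For each aliquot, report P/(P + f × S), where P is product intensity and S is full-length intensity.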